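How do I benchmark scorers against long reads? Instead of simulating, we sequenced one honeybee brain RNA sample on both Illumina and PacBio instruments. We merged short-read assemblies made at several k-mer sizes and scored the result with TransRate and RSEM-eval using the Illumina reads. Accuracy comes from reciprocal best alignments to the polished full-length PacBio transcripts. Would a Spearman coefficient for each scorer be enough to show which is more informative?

Probably not, because merging assemblies tends to leave short contigs nested inside longer versions. Probabilistic read assignment can starve the nested copy, giving it a bottom score however well it matches a PacBio transcript. How each scorer handles those copies can determine which comes first, whatever the source of your truth set.

Look for a low shelf in plots of score against accuracy. Label contigs at the TransRate floor, and start with impact scores of zero or below for RSEM-eval. Inspect assigned reads and containment to distinguish redundancy from faulty assembly.

Then publish two panels. One uses every matched contig, and the other omits anything labeled by either scorer. In each, show the contig count, both coefficients using average ranks for ties, and their gap with a paired bootstrap interval. State the cutoffs and the number labeled per scorer. The second panel needs the first beside it, since its rows were chosen using the scores.

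If the shelf is sparse, expect little change. If the panels disagree, conclude that the ranking depends on bottom-scored contigs.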